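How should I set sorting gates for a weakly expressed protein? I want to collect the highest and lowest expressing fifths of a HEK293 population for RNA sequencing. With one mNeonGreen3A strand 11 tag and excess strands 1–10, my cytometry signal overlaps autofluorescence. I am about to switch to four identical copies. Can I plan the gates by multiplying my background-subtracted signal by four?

Your signal comes only from strands that complete a barrel. Repeated native mNeonGreen3A strands probably stick to each other, so four barely outshine one, and your gates would still sort largely on noise.

Remove the last aspartate and two methionines from each repeat. Screen versions with one or two added terminal aspartates, with or without tyrosine at position 12. Compare them as protein-fused arrays against the native array, normalized to a co-transcribed fluorophore, since single tags hide the defect. Set gates from the winner's measured distribution, expecting nearer twofold than fourfold.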